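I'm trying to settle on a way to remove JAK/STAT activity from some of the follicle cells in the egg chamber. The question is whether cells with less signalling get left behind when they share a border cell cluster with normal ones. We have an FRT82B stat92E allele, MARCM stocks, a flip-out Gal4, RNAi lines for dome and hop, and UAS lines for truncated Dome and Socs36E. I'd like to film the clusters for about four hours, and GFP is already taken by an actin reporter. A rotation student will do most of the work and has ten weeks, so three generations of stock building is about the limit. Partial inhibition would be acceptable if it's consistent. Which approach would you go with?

I'd use the flip-out Gal4 to drive truncated Dome, with a UAS red nuclear marker. It gives mixed clusters after one heat shock, acts without waiting for existing protein to decay, and should fit your three generations. Check first that the actin reporter is independent of Gal4 if you need to see it in normal cells, and that the flip-out stock doesn't carry UAS-GFP.

Combine hs-FLP, the cassette and the red marker in one parent, and the actin reporter and truncated Dome in the other. Keep FLP and the cassette apart until the last cross if they aren't already in a stable stock. Heat shock young females at 37°C for about 20 minutes, feed them yeast and dissect two days later at 25°C. Adjust the shock until clusters typically have one to three red cells, and run a UAS-lacZ control alongside.

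Cross Socs36E in parallel as the fallback. It is likely to be milder, which helps if Dome-expressing cells never join the cluster, a real risk because STAT also specifies border cells. RNAi is slower and more variable in short-lived clones, so keep it for confirmation. The stat92E allele gives the cleanest genetic test, but strong mutant cells often aren't recruited, and converting GFP-marked MARCM stocks to red could consume the rotation.

Start with fixed ovaries, scoring the position of red cells and checking for reduced nuclear Stat92E against their neighbours. Stain for Fas3 to identify the polar cells and exclude them from scoring.

For filming, culture early stage 9 chambers in Schneider's medium with 15% serum and 0.2 mg/ml insulin at about pH 6.95, taking a stack every two to three minutes. Aim for 15 to 20 mixed clusters per genotype, and score rear position and detachment separately, since normal cells swap places and can carry passive neighbours. Have the student practise on the reporter stock while the crosses run, because keeping chambers healthy for four hours is the hardest part.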